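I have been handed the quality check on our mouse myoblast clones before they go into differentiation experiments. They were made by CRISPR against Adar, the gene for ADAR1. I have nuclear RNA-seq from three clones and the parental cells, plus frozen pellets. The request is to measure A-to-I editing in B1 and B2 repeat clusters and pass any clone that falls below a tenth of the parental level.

That cutoff assumes that nothing else edits these repeats. But ADAR2 does, particularly in introns, and nuclear RNA is full of introns. A perfect knockout might keep approaching half its cluster editing, and I would throw it away. I will judge the clones by genotype and ADAR1 protein instead.

To interpret the editing, I need a true floor, so I will request an Adar/Adarb1 double knockout. I will define clusters in pooled parental reads, merging same-type mismatches within 100 nucleotides and requiring five sites. Then I will count E = G/(A+G) over those regions in every genotype, skipping poorly covered ones.

A cluster is real if E drops by at least 85% in the double knockout. For those clusters, each clone gives me the ADAR1-dependent share, [E(parent) − E(clone)]/[E(parent) − E(double)], which I will report separately for introns and UTRs. Until the new cells exist, unexplained persistent calls stay unresolved.

I should not assume a large residual, since reports are mixed. Calling clusters afresh in each clone and comparing editing-type transitions with C-to-T and G-to-A will show what myoblasts retain.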